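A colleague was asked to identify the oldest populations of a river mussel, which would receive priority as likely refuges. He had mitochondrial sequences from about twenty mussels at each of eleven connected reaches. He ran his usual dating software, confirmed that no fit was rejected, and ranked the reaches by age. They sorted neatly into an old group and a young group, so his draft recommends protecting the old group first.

The ranking is not yet justified, because both groups could share one history. Successive expansions can leave two nonzero peaks in pairwise differences, with chance deciding which dominates a reach. The single spatial expansion model tends to put τ at that peak and can pass despite ignoring the other.

He should first overlay observed and fitted curves, looking for an older peak in the “young” reaches and a younger one in the “old” reaches. Next he should pool the connected reaches and verify that any pooled peaks also occur within them. Because his estimates form two groups, he should neither rank nor average them yet. He should simulate one and two spatial expansions with his sample sizes, comparing the data with the mean and 95% envelope of 1,000 replicates. If individual replicates of one shared history yield both apparently old and apparently young samples, τ cannot identify the refuges.

Even then, two expansions would be a tentative explanation, since the approach is little tested and secondary contact produces similar patterns. Haplotype maps and nuclear markers should inform the protection decision.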